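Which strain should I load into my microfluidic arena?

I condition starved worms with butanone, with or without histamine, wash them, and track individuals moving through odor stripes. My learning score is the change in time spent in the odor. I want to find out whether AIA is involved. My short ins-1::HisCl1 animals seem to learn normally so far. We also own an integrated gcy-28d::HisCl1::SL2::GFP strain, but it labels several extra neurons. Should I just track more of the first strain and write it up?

Load the gcy-28d strain and, if histamine blocks its learning, compare it with the same strain after knocking down HisCl1 in AIA. Learning that reappears when AIA is spared is positive evidence for its involvement. More tracks from the narrow strain cannot reveal a contribution that other neurons fully compensate for.

For the knockdown, put sense and antisense HisCl1 behind the long ins-1 promoter and inject matching concentrations. Make an equivalent pair against GFP to see whether the effect stays in AIA. ASI is the awkward cell, as it labels weakly and ins-1 may act there too.

Give every genotype all four odor and histamine combinations, using 1 mM butanone and 10 mM histamine for 90 minutes. Rinse three times and keep histamine out of the chip. Analyze the interaction by two-way ANOVA, treating independently conditioned batches as replicates. Drug-free learning and histamine-only attraction must both look normal.

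If you get rescue, credit a circuit containing AIA. You still won't know its partners, or whether your original driver simply silenced AIA less strongly.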